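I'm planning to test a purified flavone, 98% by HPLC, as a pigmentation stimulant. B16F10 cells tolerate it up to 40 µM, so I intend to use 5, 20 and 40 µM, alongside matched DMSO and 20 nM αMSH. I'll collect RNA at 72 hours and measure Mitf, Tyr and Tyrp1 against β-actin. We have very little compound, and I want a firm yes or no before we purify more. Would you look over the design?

Add two groups, one with 0.2 nM αMSH and one with 0.2 nM αMSH plus 40 µM flavone, keeping DMSO matched. Your present design shows whether the flavone raises these genes by itself, but a flat result wouldn't justify dropping it. With an extract, B16F10 cells grown alone can show no transcript response until they also get a hormone dose that is ineffective by itself, even though the positive control works. It is an open question whether pure compounds share this behavior, and these wells will check yours.

Calculate 2^(−ΔΔCt), comparing the combination with the low hormone group and everything else with DMSO. First make sure that 20 nM raises Mitf and Tyr, and troubleshoot if it doesn't. If 0.2 nM raises them too, repeat with less.

If the flavone acts alone, continue as you planned. If neither flavone condition responds, try HaCaT co-culture without αMSH before giving up, with primers that ignore human transcripts. If only the combination responds, report "active with priming", keep the low αMSH in your protocol, and purify more.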